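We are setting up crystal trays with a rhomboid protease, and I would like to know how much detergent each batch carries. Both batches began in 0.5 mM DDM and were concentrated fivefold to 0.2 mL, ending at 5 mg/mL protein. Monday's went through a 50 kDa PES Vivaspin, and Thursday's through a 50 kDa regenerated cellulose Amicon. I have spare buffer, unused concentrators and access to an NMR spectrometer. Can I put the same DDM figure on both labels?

Not without measuring. Equal cutoffs do not mean equal retention, and the 70 kDa micelle mass will not settle it. Dilute DDM tends to wash through the PES unit while collecting in the cellulose one.

Begin with a provisional estimate. Free DDM equals the feed concentration times [1 + cf(n − 1)], where n is five and cf describes retention by each device at your feed concentration. Values near zero for PES and 0.6 for cellulose suggest 0.5 mM for Monday and about 1.7 mM for Thursday.

Next, allow for bound DDM, which both devices keep. It usually stays below two grams per gram of protein, but that permits up to about 20 mM here and could dwarf the free portion.

Then run buffer through each model. The factors have had little replication, so check that the retentate and filtrate account for the detergent loaded.

Finally, assay both batches, because this much protein may increase retention. Integrate the one-proton maltoside signal at 5.34 ppm against 1 mM DSS, compare per proton and correct for dilution. Put those totals on the labels.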